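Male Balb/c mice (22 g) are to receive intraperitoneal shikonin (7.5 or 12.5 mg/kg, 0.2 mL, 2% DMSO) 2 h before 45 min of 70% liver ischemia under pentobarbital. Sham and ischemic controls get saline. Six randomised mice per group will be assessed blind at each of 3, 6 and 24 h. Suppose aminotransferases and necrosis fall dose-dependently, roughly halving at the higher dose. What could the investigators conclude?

Aminotransferases report leakage from damaged hepatocytes, and histology shows tissue death directly. When both fall with dose in a randomised, blinded comparison, the natural interpretation is that the liver has been protected.

The treated mice do receive DMSO while the controls get saline, so its possible contribution needs sizing. Two percent of 0.2 mL is 4 µL, or roughly 0.2 g/kg in a 22 g mouse. This is a small, well-tolerated single dose, far below the several grams per kilogram associated with overt toxicity, and any shift in baseline enzymes would be negligible beside the large rise caused by 45 min of ischemia. Solvent injury would also make treated livers look worse, which is opposite to the result. DMSO can scavenge radicals, but this amount is unlikely to halve such severe damage. Most tellingly, both shikonin groups receive the same amount, so the solvent cannot explain why 12.5 mg/kg protects more than 7.5 mg/kg. A vehicle-matched control would be tidier, but its absence does not overturn the finding.

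Provided the differences are clear relative to the variation among the six mice per group, the investigators can conclude that shikonin given 2 h beforehand reduces warm hepatic ischemia-reperfusion injury in male Balb/c mice in a dose-dependent manner over the first 24 h, with 12.5 mg/kg roughly halving enzyme release and necrosis.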